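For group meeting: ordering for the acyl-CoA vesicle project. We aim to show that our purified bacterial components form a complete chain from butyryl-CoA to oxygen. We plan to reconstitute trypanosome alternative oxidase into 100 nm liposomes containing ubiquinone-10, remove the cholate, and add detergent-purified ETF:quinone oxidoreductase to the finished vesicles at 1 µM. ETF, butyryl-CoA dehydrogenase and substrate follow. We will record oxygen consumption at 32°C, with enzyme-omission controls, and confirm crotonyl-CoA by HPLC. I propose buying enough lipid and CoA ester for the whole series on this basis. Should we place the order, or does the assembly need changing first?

I'll follow the electrons first. Butyryl-CoA reduces the dehydrogenase, then ETF, then ETF:quinone oxidoreductase and ubiquinone, and alternative oxidase passes the electrons to oxygen. That last step pulls the chain strongly forward, and since the oxidase pumps no protons, I don't expect back pressure in sealed vesicles.

Could working components fail to connect because the oxidoreductase is added last? The canonical enzyme is monotopic, entering one leaflet through a hydrophobic surface, so binding to finished vesicles is reasonable. It also ends up outside, where ETF can reach it. Ubiquinone-10 moves within the bilayer and can serve oxidase on either face. Detergent comes along with the protein, but dilution from an ordinary concentrated stock should leave too little to dissolve vesicles at usual lipid concentrations, and slight leakiness wouldn't matter because no gradient is needed.

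Could oxygen disappear without a complete chain? Reduced flavoproteins, including some bacterial butyryl-CoA dehydrogenases, react directly with oxygen, and that would yield crotonyl-CoA too. HPLC alone therefore wouldn't prove the route. However, such a leak would persist without alternative oxidase, so the planned omission controls measure it. The two readouts also provide a cross-check, since reduction to water gives two crotonyl-CoA per oxygen molecule, whereas peroxide formation gives one. Thioester hydrolysis should be slow over a short run near neutral pH, and 32°C is reasonable for these enzymes.

None of this gives me a reason to change the assembly. I'm reasonably confident it will show oxygen consumption that depends on the full chain, although I can't predict the rate. I would place the order.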